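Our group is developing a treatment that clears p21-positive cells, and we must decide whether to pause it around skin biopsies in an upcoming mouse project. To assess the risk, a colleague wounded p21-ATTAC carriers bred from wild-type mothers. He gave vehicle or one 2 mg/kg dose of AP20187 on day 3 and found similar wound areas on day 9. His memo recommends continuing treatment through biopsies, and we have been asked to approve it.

Approving this memo would declare clearance harmless at biopsy when the cells were untouched for the first three days and may never have been cleared. Injured skin turns stored mRNA into p21 protein in as little as an hour and a half, and the cells help most during early repair. His mice were also heterozygotes, in which this dose can be ineffective, probably for lack of caspase.

Before deciding, he should intercross carriers and identify homozygotes, about one pup in four, with an assay for both inserted and empty alleles. He should give these mice vehicle or the same dose shortly before wounding, with a separate day 3 cohort and drug-treated wild types. He should then compare daily area as a fraction of day 0, concentrating on days 1–3 and following the late cohort beyond its injection.

Reports from other groups are inconsistent, so he must verify depletion through p21 protein staining 24 hours after dosing, scoring each skin layer separately. An early delay with confirmed depletion would favor a pause, which we should then test with our own treatment.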